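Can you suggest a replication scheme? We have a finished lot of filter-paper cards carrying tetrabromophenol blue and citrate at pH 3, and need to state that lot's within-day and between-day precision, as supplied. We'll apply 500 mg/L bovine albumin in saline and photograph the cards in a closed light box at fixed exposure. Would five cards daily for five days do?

Changing daylight would be most people's worry, but your closed box excludes it.

What catches my eye is a dipstick setting used in a different assay, where it may no longer be the best. On filter paper this dye can give two to three times the slope at pH 4, for unsettled reasons, so your cards may well be less sensitive than they could be.

That would mislead you if you were estimating the best precision the dye can offer. You are describing this lot as supplied, however, and any imprecision from a shallow slope belongs in that description.

Go ahead with five cards on each of five days, at pH 3. Keep the reading time constant, convert to concentration by the cards' normal calibration procedure, and use one-way analysis of variance to separate the within-day and between-day components.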